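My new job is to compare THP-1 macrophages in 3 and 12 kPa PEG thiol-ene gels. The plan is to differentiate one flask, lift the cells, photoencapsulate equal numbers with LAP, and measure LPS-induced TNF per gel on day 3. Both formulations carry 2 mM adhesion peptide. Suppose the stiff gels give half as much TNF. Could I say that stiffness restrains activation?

Ligand density is the usual objection, but it's matched. What bothers me is that already specialized cells must live through the making of their surroundings. Specializing can alter what cells tolerate, and any uneven loss then looks like a change in behaviour.

Plastic-differentiated THP-1 cells can survive photoencapsulation poorly where monocytes cope, perhaps through radical sensitivity. If my stiff formulation left half as many alive, I'd get the same result with no mechanosensing at all. Reports from other labs are mixed, so I need my own counts.

I'll encapsulate monocytes instead, differentiate them in place with 200 nM PMA for 72 hours, and wash twice before stimulating in PMA-free medium. That order has support only in a soft gel, so both formulations get live/dead stacks on days 1, 3 and 7, plus CD11b and CD68 staining. I'll credit stiffness only if differentiation is comparable and the gap persists in TNF per viable cell.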